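Can you sequence a genome hundreds of times over and still miss whole gene clusters? In bacteria with extreme GC content, you can. Assemblers that begin with short reads inherit their gaps, possibly from biased libraries or collapsed repeats. Assembling long reads independently can reveal the genes. What an early step recovers badly, later steps report as missing.

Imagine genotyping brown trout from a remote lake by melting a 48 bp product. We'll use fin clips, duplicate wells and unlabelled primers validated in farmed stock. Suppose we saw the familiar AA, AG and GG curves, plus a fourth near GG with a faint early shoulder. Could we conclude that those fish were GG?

Our early step is priming on unfamiliar chromosomes, and any preference there would recur in both wells. The A allele could be our missing cluster, present in the fish but scarce in the product. Calling GG would then undercount heterozygotes.

In plant assays, a variant under even the 5' end of a primer can bend a heterozygote's curve toward the matched allele's homozygote, probably through unequal copying. In trout that is a suspicion needing an independent look. Withhold the calls, and use flanking primers to sequence about 500 bp from a fourth-group fish, a normal AG and a GG. If the primer sites vary, replace the assay.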